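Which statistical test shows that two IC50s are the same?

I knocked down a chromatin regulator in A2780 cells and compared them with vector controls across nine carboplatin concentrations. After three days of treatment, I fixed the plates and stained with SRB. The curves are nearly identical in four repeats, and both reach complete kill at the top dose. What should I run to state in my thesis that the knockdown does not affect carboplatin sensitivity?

Most people would reach for an equivalence test on the log IC50s, but that would only establish similarity at three days. Curves that overlap then can separate by day five, potentially by tenfold or more. The likely, unproven reason is that carboplatin damages DNA slowly and cells arrest for days before dying, with their protein still staining. Every repeat shares that bias, and complete kill at the top dose says little about delayed death lower down.

What you need most is a longer exposure.

1. Treat knockdown and vector cells for 72 and 120 hours side by side, in at least three independent experiments.
2. Try 2,500 to 5,000 cells per well in 96-well plates, checking that untreated wells grow to the end. Fix a spare plate at dosing.
3. Add lower concentrations, because the IC50 usually falls with time.
4. Normalize each line to its own untreated wells at each duration. Calculate IC50(knockdown)/IC50(vector) per experiment, find the mean and confidence interval of the log ratios, and back-transform.
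5. Check whether unequal growth explains any late gap by comparing GR = 2^[log(T/T0)/log(U/T0)] − 1. Here T is the treated signal, U the untreated signal and T0 the signal at dosing.
6. If the ratio changes with time, confirm it with late PARP and caspase-3 cleavage, or test lasting survival by colony formation after washout. An arm washed at 72 hours and read at 120 helps distinguish longer exposure from later readout.

The evidence for masking is narrow, and some carboplatin differences do show by day three, so your cells may be hiding nothing. If the later curves also overlap, report no detectable effect across the durations tested, giving each ratio with its exposure time. For now, your thesis can say, "We detected no difference after 72 hours of carboplatin and did not test longer exposures."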